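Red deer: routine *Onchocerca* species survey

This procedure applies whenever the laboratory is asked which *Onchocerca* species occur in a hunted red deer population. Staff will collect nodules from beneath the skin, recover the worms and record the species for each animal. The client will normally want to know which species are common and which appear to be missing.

1. Book access at skinning. *O. jakutensis* nodules stick to the hide, whereas *O. flexuosa* nodules are left on the carcass, so delivered hides cannot establish that the latter is rare. The basis is direct observation, unquantified by surface.

2. Search the inner hide over the lower back and thighs to collect *O. jakutensis*.

3. Always search the carcass fascia too, from shoulder blades to sacrum and over the thighs. One deer can harbour both species.

4. Free the worms at 58 °C in 10% v/v subtilisin solution (pH 8.0, 2 drops of Mollescal-C per 10 ml). Begin with 2 hours for small nodules.

5. For a fuller species list, shave carpal and sternal skin pieces of about 8 × 10 cm and digest for up to 12 hours. Nodule searches miss *O. skrjabini*, which forms none, and some *O. flexuosa* infections.

6. Fix worms in 70% ethanol, identify them microscopically and sequence nd5, which can catch an overlooked infection.

7. Report species composition from animals with both surfaces examined, and mark hide-only submissions "not assessed for *O. flexuosa*".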